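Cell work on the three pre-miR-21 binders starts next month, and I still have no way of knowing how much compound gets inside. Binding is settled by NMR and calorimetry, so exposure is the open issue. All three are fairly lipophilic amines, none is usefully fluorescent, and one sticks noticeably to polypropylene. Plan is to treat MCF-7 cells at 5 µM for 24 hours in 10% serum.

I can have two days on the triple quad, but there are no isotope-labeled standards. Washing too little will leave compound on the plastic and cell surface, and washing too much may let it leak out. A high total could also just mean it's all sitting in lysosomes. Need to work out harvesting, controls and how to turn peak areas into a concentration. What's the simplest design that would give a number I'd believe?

I'd measure total cell-associated compound in triplicate six-well cultures, spending one instrument day on setup and one on samples.

- Wash three times with ice-cold PBS within a minute. Extract with 80% acetonitrile containing verapamil as internal standard, transfer to glass and spin.
- Include cell-free wells for plastic binding and brief ice-cold exposures for surface binding. Compare two versus four washes for leakage.
- Calibrate in untreated cell extract, check spike recovery, and measure the final medium against medium-matched standards.
- Divide background-corrected amount by cell volume, using counts and diameters from parallel wells (roughly 2 pL per cell).
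- Add 20 mM ammonium chloride to another set for the last hour. A large drop indicates lysosomal trapping.

Totals overestimate free concentration, so add homogenate equilibrium dialysis before comparing with Kd.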